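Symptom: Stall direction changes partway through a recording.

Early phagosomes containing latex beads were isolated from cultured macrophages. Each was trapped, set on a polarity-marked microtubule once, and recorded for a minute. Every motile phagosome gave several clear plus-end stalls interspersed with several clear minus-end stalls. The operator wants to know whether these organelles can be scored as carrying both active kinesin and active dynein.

Traces like these arise when both kinds of motor can reach the microtubule and take turns winning control of the cargo. Kinesin produces the plus-end stalls, and dynein produces the minus-end stalls.

A single placement becomes misleading when a cargo pulls only one way and is declared to lack the other motor. That motor could be on a surface facing away from the track, so the cargo must be lifted, allowed to tumble with the trap off, and tested again. Here, every motile phagosome has already stalled in both directions. Another orientation could not change its classification.

Score the existing recordings as usual. Use the polarity mark to assign direction, apply your normal force and duration criteria for stalls, and enter each phagosome with accepted stalls each way as carrying both motors. Report the number of phagosomes in that class, and list immotile ones separately. Nothing is wrong with the assay, and no further recording is needed for this question.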